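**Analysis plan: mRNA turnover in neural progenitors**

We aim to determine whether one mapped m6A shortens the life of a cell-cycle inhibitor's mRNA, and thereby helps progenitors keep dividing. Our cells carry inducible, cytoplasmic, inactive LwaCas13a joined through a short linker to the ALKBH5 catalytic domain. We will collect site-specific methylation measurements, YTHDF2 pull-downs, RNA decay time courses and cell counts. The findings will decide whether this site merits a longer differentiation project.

**Guide eligibility.** Only guides whose target includes the methylated adenosine will enter the main analysis. Adjacent placement looks sensible given ALKBH5's preference for unpaired RNA, but this construct can be ineffective even a few nucleotides off the site. An unchanged half-life would then lead us to dismiss a mark we had never removed. We will not adopt spacing rules from other editors.

**Design.** With the adenosine as 0, we will test unique 28-nt windows at −14 to +13, −9 to +18 and −19 to +8, using their reverse complements as spacers. No optimal position is established. Since support for the narrow reach is limited, one flanking guide will serve as an expected negative and a check on our assumption.

**Confirmation of editing.** After roughly 24 hours of induction, we will perform the elongation and ligation qPCR assay SELECT. We will calculate:

ΔΔCt = (Ct at site − Ct at reference) in induced cells − (Ct at site − Ct at reference) in uninduced cells.

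The reference is an unmethylated position in the same transcript. The guide with the highest reproducible 2^(−ΔΔCt) above 1 will go forward, selected before we inspect any phenotype. Close neighbouring marks will get their own assays. MeRIP will not determine success, because unedited sites in a peak dilute the change.

**Outcomes.** We will use the cytoplasmic editor throughout, as nuclear editing may remove the mark without raising abundance. Half-life, abundance and proliferation will be compared across the active editor, the inactive H204A fusion with the identical guide, and a non-targeting control. A covering guide can itself obstruct YTHDF2, so input-normalised RIP signal must fall further than it does with H204A to count as a methylation effect.

**Decision.** Confirmed editing with stabilisation and slower growth beyond H204A will justify follow-up. Without confirmed editing, the question remains untested. Because removal is partial, a null phenotype will not exclude a modest role.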